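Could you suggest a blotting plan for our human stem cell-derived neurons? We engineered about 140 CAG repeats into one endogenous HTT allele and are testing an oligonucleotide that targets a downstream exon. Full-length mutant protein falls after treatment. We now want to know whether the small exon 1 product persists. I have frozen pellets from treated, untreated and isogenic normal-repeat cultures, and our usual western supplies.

Probe with mEM48 on nitrocellulose. A polyglutamine antibody such as 1C2 seems natural, but it can miss this fragment at native abundance, and PVDF can lose it. Either could make a persisting protein look absent.

Check that your engineering preserved the epitope immediately downstream of the proline-rich region. Sonicate the pellets in RIPA plus protease inhibitors, then run equal amounts of whole lysate on 4-12% Tris-glycine. Transfer the stack too, because mEM48 also recognizes aggregates trapped there. Begin at 1:50 and titrate.

Include a little exon 1 transgenic mouse lysate with a matching repeat. It should mark a position around 50 kDa, although Tris-acetate can shift that to around 100 kDa. Your candidate should comigrate and be missing from the isogenic control. Cleavage of longer huntingtin can give the same size, so call it exon 1-sized.

This advice comes from mouse brain, with mixed results between groups. Try both antibodies and membranes on untreated neurons first. Disappearance after treatment means something only if you reliably detect the band there.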